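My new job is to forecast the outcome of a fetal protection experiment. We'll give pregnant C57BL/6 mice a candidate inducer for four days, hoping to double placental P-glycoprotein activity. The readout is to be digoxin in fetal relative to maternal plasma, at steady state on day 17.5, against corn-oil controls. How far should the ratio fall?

I'm tempted to say by half, but that assumes all the drug has to get past the pump. Strengthening a gate achieves little when there's an opening beside it.

This pump is sandwiched between two syncytial layers, and the gap junctions linking them probably provide that opening for digoxin, which is narrow and permeates membranes badly. Doubling activity should multiply the ratio by R/(2R − 1), where R is the knockout effect. With R only around 1.4, I get a fall of roughly a fifth. We could easily abandon a good inducer.

I'll propose paclitaxel, a bulkier, lipophilic substrate with R around seven, whose ratio should nearly halve. We'll start at 3 µg/h subcutaneously for 48 hours and confirm steady state. Fetal levels will be low, so I want quantification to 0.2 ng/mL or better. I'll also dialyse both plasmas from each group and correct for binding.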